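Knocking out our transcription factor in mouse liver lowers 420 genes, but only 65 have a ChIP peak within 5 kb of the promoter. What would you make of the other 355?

I'd expect most of the 355 to be indirect, with a substantial minority controlled directly through distant enhancers. Finding promoter peaks at 15% of responsive genes is unremarkable in liver and doesn't suggest that either experiment failed.

These are the explanations I'd consider, likeliest first:

- Many will be secondary responses to altered metabolism or other regulators. Look for transcription factors among the 65, and for their motifs near the 355. Check for injury, steatosis and shifts in sex-biased genes, and confirm that feeding and collection time were matched.
- Others will use enhancers outside your window. Extend it to 50 to 100 kb, keep peaks overlapping liver ATAC-seq or H3K27ac signal, and link them to genes using public promoter capture Hi-C data.
- Some will have binding that ChIP missed because it is brief, tethered or hides the epitope. Scan all 355 promoters for your motif, inspect subthreshold signal and check any other good liver ChIP dataset. Some factors' missed sites lie mainly in closed chromatin, so include those motifs, though their function is uncertain. Then try a second antibody, DSG plus formaldehyde fixation, or CUT&RUN, with knockout liver as the control.
- Some may reflect changed cell composition or zonation, which cell-type markers and histology should reveal.

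Start with the reanalysis, since it costs nothing. Compare the 355 with unchanged genes of similar expression, because a wide window finds peaks near almost anything, and short motifs occur by chance. An excess of distal peaks over that background gives you a rough idea of how much direct regulation your window missed.

The most useful new experiment is acute deletion. If you have a floxed allele, give adults AAV8-TBG-Cre at about 1 × 10^11 genome copies each, with a control vector and four or five mice per group. Collect as soon as the protein is gone, usually within a week or two, and examine intronic reads as a proxy for transcription. Otherwise, re-express the factor in knockout hepatocytes and see which genes recover first.

For now, call the 65 likely direct targets, especially where the peak covers a motif, and the rest factor-dependent. Flag those with a good proximal motif as possibly direct, even if a second ChIP is negative. Silencing an enhancer with CRISPRi or editing its motif can settle the few that your story rests on.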